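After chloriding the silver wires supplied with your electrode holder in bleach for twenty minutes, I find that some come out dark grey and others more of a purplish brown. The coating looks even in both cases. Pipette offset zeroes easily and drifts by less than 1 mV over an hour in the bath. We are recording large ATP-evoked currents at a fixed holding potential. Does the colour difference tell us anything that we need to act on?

No, there is nothing to act on. Silver chloride is white when pure, but light converts a little of it to finely divided silver, which makes it look grey, purple or brown. The shade depends on light exposure, coating thickness and the surface of the wire, so both colours are normal after bleach.

An even coating, an offset that zeroes easily and drift below 1 mV an hour are better evidence of a good electrode than colour is. That much drift is negligible for large ATP-evoked currents at a fixed holding potential, so carry on with both sets of wires.

Large, prolonged currents do gradually use up the coating on one of the electrodes, so it is worth glancing at the offset once you have cleared the pipette tip after a recording. Rechloride if it starts shifting by several millivolts, becomes hard to zero, or you see bright silver showing through. The usual cause is scraping by the back of the pipette, which you can reduce by lightly fire-polishing the ends of the capillaries.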